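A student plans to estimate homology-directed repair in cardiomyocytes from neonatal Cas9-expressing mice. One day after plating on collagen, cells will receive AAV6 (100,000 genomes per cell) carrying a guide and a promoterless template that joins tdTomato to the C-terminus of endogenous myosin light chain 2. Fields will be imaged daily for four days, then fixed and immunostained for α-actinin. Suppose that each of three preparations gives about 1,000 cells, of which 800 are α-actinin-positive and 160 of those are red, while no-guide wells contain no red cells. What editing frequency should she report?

Fluorescent knock-in assays for homology-directed repair were developed largely in dividing cell lines. They rely on an active repair pathway, on fluorescence arising only from correct integration, and on every scored cell expressing the target gene.

The first assumption looks doubtful because neonatal cardiomyocytes are leaving the cell cycle, whereas conventional homologous repair favours S and G2. However, AAV supplies abundant, persistent donor DNA and can support targeted integration in non-dividing cardiomyocytes. Poor repair would also reduce the number of red cells, rather than invalidate those observed.

False fluorescence would have to explain a substantial share of the 160 cells to matter. Assuming the no-guide wells received the donor, their lack of signal rules out appreciable episomal expression or random integration. End-joining could capture vector at the cut, but would seldom create a working fusion from a donor flanked by homology arms. Sarcomeric fluorescence and junction sequencing would confirm the expected product.

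Expression is largely assured because Myl2 is abundant in ventricular myocytes, although atrial myocytes would stain for α-actinin without reporting an edit. Even a rough allowance of 10% atrial cells would only move the estimate from 20% to 22%. The α-actinin-negative cells, mostly fibroblasts, cannot report editing and should be excluded.

She should report that about 20% of cardiomyocytes (160/800) were tdTomato knock-in positive four days after transduction, rather than 16% of all cells. This is a per-cell estimate of productive repair, which does not measure allele frequency or total editing including indels.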